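How much does a strain's label leave out? A mutant worm stock can harbor an unlisted defect in copper uptake. It grows almost normally on its usual food but very slowly on the bacteria used for gene silencing, and the delay gets blamed on the gene named on the plate.

Even "wild type" can mislead. The mold Neurospora normally mutates duplicated DNA during sex, yet a favorite mapping strain scarcely does, probably because one gene is faulty. Including it in an average understates the typical rate. In both cases, a stock chosen for one property brings along another.

**Worked case**

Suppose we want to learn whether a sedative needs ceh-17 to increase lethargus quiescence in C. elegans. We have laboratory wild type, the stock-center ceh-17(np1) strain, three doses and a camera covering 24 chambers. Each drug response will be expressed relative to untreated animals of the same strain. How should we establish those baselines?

Here too, a whole genome travels under one name. Like the copper defect, anything else in it will be credited to the listed mutation, and like the mapping strain, it may supply an unrepresentative number. Analogy cannot give the direction, but for this stock it is known: total quiescence looks misleadingly normal. We would measure the sedative against an already compensated baseline.

The stock carries fln-2(ot611), and this or another variant hides a deficit that emerges on outcrossing. Genotype fln-2 in all strains, including the males, then backcross to verified wild type, retaining np1 and losing ot611. Record untreated wild type, stock and outcrossed mutant together. Check whether longer motion bouts lead to longer sleep bouts, a relationship impaired in both mutant backgrounds. Then use the outcrossed line for baselines and dosing.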